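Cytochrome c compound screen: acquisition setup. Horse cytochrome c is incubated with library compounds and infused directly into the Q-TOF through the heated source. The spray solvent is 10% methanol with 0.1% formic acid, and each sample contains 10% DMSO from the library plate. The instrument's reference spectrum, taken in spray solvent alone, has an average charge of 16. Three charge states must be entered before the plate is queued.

1. Pencil in 13+ to 15+, centred on 0.85–0.9 times the reference average. Although DMSO evaporates slowly, about 5–15% can reduce charge, even after acid unfolding.
2. Record the entire envelope from a control containing 10% DMSO, using the screen's solvent and source settings. This check matters because other labs see varying effects, and the reference spectrum cannot reveal yours.
3. Enter the three adjacent states with the highest combined intensity in that control. Reusing the reference states, or going higher in expectation of supercharging, can miss the strongest signal.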